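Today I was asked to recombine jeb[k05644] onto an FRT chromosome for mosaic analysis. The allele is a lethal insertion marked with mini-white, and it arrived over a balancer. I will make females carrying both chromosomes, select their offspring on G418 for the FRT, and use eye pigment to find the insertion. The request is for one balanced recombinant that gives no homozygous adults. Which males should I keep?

I need males of every shade, because this meiosis can separate insertions just as backcrossing does. For jeb[k05644], orange marks the allele and red marks a second insertion. Both are homozygous lethal, so the requested check could pass the wrong chromosome. Altered jeb mRNA proves little either, since the wrong line can run high.

I will compare age-matched males, breed them singly, then run PCR across the transposon–jeb junction with both parental stocks as controls. Positives might retain both elements, so I will check copy number too. Other stocks could reverse these colours.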